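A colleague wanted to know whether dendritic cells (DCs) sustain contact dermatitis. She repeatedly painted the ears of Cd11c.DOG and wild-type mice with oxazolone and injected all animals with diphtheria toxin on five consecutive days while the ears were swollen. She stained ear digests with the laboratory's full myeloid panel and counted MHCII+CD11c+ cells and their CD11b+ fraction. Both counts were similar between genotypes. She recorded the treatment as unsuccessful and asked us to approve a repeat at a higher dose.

The repeat should wait, because these two counts cannot establish failure. In inflamed lung, repeated CD11c-directed depletion can remove conventional DCs while CD64+ inflammatory DCs overshoot control numbers enough to keep both totals from dropping. That evidence is narrow and does not establish the same behaviour in skin. Her combination of daily dosing and active inflammation nevertheless makes it worth testing in the existing files.

First, she should confirm that the panel includes XCR1, CD11b, Mgl2, CD64 and CD26. Macrophages and Langerhans cells should be set aside using several markers together. A blanket CD64 exclusion would remove the very cells she needs to see.

Second, and most importantly, she should count XCR1+ cDC1s on their own and break the CD11b+ fraction into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs. She can then resolve Mgl2+ cDC2s. Inflamed wild-type ears should define the boundaries, since inflammatory DCs can carry a little Mgl2.

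Third, she should display each population per ear and as a proportion, next to the totals. Its depletion is 1 − (mean Cd11c.DOG count / mean wild-type count).

Fourth, she should reconcile each parent gate with the summed changes of its separate parts, including unassigned cells. If inflammatory gains balance conventional losses, the flat totals concealed a working treatment.

Finally, she should check other sensitive cells. Plasmacytoid DCs should fall along with cDC1s, as should alveolar macrophages if lungs were sampled. Their persistence would support her original verdict.

If conventional DCs did fall, she should keep the dose and describe the ears as having altered DC composition. T cell IL-17 is a safer type 17 readout than neutrophils, which toxin itself raises in this strain. Claims about a particular subset will need a more selective model, such as Mgl2-DTR, and draining node counts.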